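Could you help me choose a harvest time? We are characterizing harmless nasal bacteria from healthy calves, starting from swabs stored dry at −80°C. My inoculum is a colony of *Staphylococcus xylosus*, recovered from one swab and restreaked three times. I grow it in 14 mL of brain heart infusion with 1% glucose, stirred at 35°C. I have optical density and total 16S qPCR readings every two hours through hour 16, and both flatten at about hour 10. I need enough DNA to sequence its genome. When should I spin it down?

Harvest at about 10 hours, as your curves level off.

Total growth can be a poor guide when a whole swab goes into broth. Several species then contribute to the signal, and the abundant ones can stop growing hours before a scarce target peaks. That situation calls for species-specific curves from known-positive swabs. Your inoculum is a colony restreaked three times, so the turbidity and the 16S signal both belong to the organism you want. A species-specific assay would trace the curve you already have.

1. Streak your stock on a fresh plate and check that the colonies look uniform. Confirm the identification if you have not already done so.
2. Inoculate 14 mL of the same broth just as you did for the growth curve. Keep the vessel, stirring and temperature the same, since changing them can move the plateau.
3. Incubate an uninoculated tube alongside it. This should stay clear, and you should start again with fresh medium if it does not.
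4. Read the optical density at 8 and 10 hours to confirm that the culture is behaving as before. Dilute dense samples into the instrument's linear range.
5. Pellet the amount of culture your extraction kit allows, and freeze a spare pellet. Streak a loopful of the remaining broth as a purity check.
6. Extract the DNA with a lysis step suitable for staphylococci, whose thick walls resist gentle treatment. Poor lysis is likely to cost you more DNA than harvesting an hour early or late.
7. Measure the DNA by fluorometry and multiply concentration by elution volume to get the yield. If that falls short of the sequencing facility's requirement, extract the spare pellet.

Once the purity plate and the DNA pass these checks, send the sample for sequencing.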